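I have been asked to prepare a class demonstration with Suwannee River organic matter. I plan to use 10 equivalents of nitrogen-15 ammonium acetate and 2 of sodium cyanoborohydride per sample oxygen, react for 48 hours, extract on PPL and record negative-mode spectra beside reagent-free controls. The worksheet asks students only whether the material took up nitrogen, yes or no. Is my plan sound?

A hasty reading would turn the product peak heights into a reaction yield, although they also reflect recovery and detection. That matters when choosing a dose or estimating ketones in river organic matter, where a large excess of both reagents can lower the recovered signal and mimic an underdose. My worksheet asks only whether uptake occurred, and I am already using the standard dose. Peaks shifted by 2.0287 Da that stand clearly above the controls will answer it. I will run the demonstration as planned, without testing other doses.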